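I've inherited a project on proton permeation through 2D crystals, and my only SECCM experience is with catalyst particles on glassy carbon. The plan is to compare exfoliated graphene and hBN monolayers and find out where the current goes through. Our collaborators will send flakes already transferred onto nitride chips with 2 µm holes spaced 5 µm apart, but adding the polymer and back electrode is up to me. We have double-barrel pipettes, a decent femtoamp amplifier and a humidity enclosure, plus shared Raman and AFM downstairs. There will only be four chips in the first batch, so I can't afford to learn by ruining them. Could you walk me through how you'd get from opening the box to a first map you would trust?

Rehearse everything on spare chips first, then take just one real chip through to a map before touching the other three. Ask your collaborators for bare perforated chips and, ideally, one covered with thick graphite. These give you a positive control and a leak test.

When the box arrives, photograph each flake and record which holes are covered. Use low-power Raman to check thickness and graphene's D band, then gentle tapping AFM to locate wrinkles and tears. Start with hBN, whose larger currents are easier to find.

Support the chip by its edges, flake down, and put a microlitre or so of 5% Nafion into the back cavity without touching the window. Let it dry slowly and repeat until continuous, keeping it off the front. Attach a platinum-loaded carbon electrode with more Nafion, equilibrate overnight in humid air and recheck by AFM, since drying can deform the membranes.

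Fill a roughly 200 nm pipette with 0.1 M HCl and put Ag/AgCl wires in both barrels. Unlike glassy carbon, much of this surface passes no current, so detect landing with the current between barrels, using about 0.2 V. Triggering on substrate current will crash the tip. Hold the humidity steady without condensation, and aim for noise of 10 to 20 fA.

On bare Nafion, start with the back electrode near −0.5 V versus Ag/AgCl and confirm a large, steady current. If it's weak, check hydration and the back contact. Then map one covered hole and its surroundings in hopping mode, with 250 to 300 nm steps and 0.5 s dwells. Save every transient and average the last 100 ms.

I'd trust a map that repeats with a fresh pipette and rotated scan, reads at the noise floor on flat supported crystal and stays well below the bare Nafion current. A sudden, permanent jump suggests rupture. Overlay the AFM image before choosing your blank, because wrinkles can carry real current beyond the holes.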